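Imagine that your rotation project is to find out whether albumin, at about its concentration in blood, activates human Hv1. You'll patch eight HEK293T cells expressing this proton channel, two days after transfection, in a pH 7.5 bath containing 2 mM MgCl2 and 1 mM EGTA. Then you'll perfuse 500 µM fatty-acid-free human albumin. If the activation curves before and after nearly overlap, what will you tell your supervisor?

"Albumin does nothing" would be the wrong report, because your baseline would already be shifted. In these cells, the metal chelator EGTA moves human Hv1 activation some 40 mV negative and masks albumin. Take the chelator away, and albumin produces a shift of about that size itself.

Perhaps both agents favor the activated channel, or perhaps both remove inhibitory metals. Your overlapping curves couldn't tell you which, and you don't need to know to fix the experiment.

So change the bath to 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. Don't reach for EDTA instead. In human sperm it shifts activation only about −10 mV and albumin still works, though more weakly. In your HEK293T cells, it shifts activation as far as EGTA does.

Hold at −60 mV and step up to +60 mV, for 1.5 seconds every ten seconds. Divide current by voltage minus reversal potential, and fit Boltzmann curves before and after albumin. Bring your supervisor the difference between those two chelator-free midpoints.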